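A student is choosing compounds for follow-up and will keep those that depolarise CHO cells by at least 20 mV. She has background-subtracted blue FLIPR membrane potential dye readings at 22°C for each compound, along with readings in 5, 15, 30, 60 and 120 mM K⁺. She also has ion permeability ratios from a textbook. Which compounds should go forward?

**How do these readings arise?**
Depolarisation brightens the cells. Where K⁺ dominates the potential, which cannot be assumed, the steps follow Nernst.

**How should she apply her cutoff?**
Regress ln(F/F0) on ln(K/5) above 10 mM, with an intercept, taking F0 at 5 mM. The slope is the apparent charge magnitude, |z|. Keep compounds whose (25.4 mV/|z|) × ln(F/F0) reaches 20 mV.

**What must she check first?**
Expect |z| near 0.7. Values of 1 or more, possible with textbook permeabilities, suggest underestimated responses. Values well below 0.6 may mean twofold or greater overestimates and need electrical verification.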